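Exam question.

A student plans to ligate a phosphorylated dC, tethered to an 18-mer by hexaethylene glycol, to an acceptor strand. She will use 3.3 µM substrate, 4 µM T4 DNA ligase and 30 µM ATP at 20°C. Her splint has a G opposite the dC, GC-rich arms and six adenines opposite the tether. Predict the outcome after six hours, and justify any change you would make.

Model answer: The design places a flexible connector alongside an unpaired segment that fixes how far it must stretch. When such a segment exceeds the connector's reach, reaction depends on how easily it bends aside.

Hexaethylene glycol typically spans 19 Å, and six stacked bases about 29 Å. Adenines favour stacking, so they probably keep the dC away from the acceptor. She should expect only about 1% product, which could be misread as inactive enzyme.

The unpaired bases must fit the tether or loop out. She should replace the six adenines with two thymidines, which span a matching 18.6 Å, and can then expect about 90% ligation. If six positions are essential, thymidines give roughly forty times as much as adenines, probably by looping out, and extending that reaction to 20 hours brings it close to 90%.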